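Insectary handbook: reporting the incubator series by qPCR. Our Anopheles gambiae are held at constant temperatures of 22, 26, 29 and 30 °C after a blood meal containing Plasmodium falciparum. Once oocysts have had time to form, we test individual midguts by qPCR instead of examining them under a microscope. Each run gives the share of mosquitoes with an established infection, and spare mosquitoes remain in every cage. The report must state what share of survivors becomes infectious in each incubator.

1. Test salivary glands too, until prevalence levels off, because heat can defeat established infections.
2. Divide each plateau by midgut prevalence. This estimates conversion separately from establishment and speed. In laboratory colonies it is almost complete at moderate temperatures but collapses above 28 °C, to roughly one in seven at 30 °C.
3. Report midgut prevalence times conversion, with both uncertainties, since midgut results alone can overstate infectiousness severalfold.
4. Repeat the hottest treatment with another feed, because evidence for the size of that drop is thin.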